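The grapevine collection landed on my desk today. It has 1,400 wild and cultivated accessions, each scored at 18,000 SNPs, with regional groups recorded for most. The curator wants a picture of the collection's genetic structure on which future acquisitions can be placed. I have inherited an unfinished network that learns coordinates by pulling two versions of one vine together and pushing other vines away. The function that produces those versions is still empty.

My instinct is to drop calls, since that never falsifies a genotype. Yet preserving ancestry information does not make a network use it. It could match vines by their exact remaining calls. That mechanism is conjecture, but masking alone risks several times the held-out error, and turning it up is no cure.

So the function will chiefly flip alleles. Each version, in every batch, gets a probability drawn uniformly from 0 to 0.99. Markers selected at that probability move one step: 0 and 2 go to 1, while 1 goes to 0 or 2 on a coin toss. The rates look absurd biologically, but realism is not the goal. Afterward I will mask at an independent rate from the same range and one-hot encode four states, including missing.

Grape groups are admixed, so I cannot assume the gain expected for sharply distinct populations. I will cross maxima of 0, 0.5 and 0.99 for both operations over several seeds, scoring withheld vines by their three closest training neighbors. A one-point lead will settle nothing.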